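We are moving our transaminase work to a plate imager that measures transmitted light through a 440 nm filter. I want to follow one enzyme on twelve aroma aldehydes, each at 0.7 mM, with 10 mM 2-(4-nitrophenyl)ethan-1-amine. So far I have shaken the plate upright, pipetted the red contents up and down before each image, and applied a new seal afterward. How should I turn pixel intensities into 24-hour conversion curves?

Change the incubation before working on the images. Your red material is a precipitate, and an opaque suspension is only semi-quantitative for a camera, just as for a plate reader.

Set up a new plate with blanks and 0.1–1.0 mM pyruvate reactions alongside your samples. Press on optically clear adhesive PCR film and capture a starting image. Shake the plate bottom up at 37 °C and 600 rpm, making sure the liquid rests on the adhesive. The solid will stick there as a transparent colored sheet.

For every image, turn the plate right way up with the film still on, then flip it back. Stop pipetting and resealing, since each discarded film would take your accumulated signal with it.

Calculate absorbance as −log10(sample intensity / blank intensity) and average across each well. Fit a line to the standards once they finish reacting, at about 24 hours. Product is (absorbance − intercept) / slope, and percent conversion is 100 × product / 0.7 mM.

Performance on your imager and film is unestablished, so first confirm that the standards are linear and no wells leak.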